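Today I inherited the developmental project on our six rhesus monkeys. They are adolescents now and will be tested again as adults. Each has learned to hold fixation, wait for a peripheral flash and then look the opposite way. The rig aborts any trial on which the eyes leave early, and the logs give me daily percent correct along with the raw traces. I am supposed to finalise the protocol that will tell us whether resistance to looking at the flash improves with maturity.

I must first remove the requirement to wait for the flash. Fixation offset, after roughly 1,000 ms, will mean "go", whether or not the cue has appeared. In macaque gap tasks, the cue pulls hardest on saccades launched about 100 ms after it, and without a gap nearly all responses come after 150 ms. Our daily percentage therefore misses most capture and muddles the remainder with lapses and response speed. I cannot borrow the 160–250 ms error range from non-urgent human work, either.

I will shuffle 100 ms gaps, a few 200 ms gaps, zero gaps and overlaps, always using a 100 ms flash. Subtracting cue onset from saccade onset gives me each trial's processing time. I will tune the mixture until those times fill 0–300 ms, particularly 70–170 ms, and sample later if accuracy is still climbing. Each monkey needs several thousand trials at each age, after training to a steady level to limit practice effects.

The anticipation filter has to go too, because guesses show me where chance lies. First saccades within 45° of the goal will be hits, and those within 45° of the flash will be errors. I will tabulate the others separately, since aim also matures.

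For every monkey and age, I will pool conditions, plot hits / (hits + errors) against processing time in sliding 25 ms bins, and fit whichever is higher of a sigmoid dropping from 0.5 and a rising one. My main outcome is the time of recovery to 75%. I will also average max(0, 0.5 − accuracy) across one fixed early window for capture, and take the error fraction on each age's plateau for lapses.

A shift might be only a few tens of milliseconds or less, so I need trial bootstraps and agreement among animals. Not every lab finds this pattern. I will check that our curves start near 50%, that the trough holds plenty of trials, and that other angular windows give the same answer.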